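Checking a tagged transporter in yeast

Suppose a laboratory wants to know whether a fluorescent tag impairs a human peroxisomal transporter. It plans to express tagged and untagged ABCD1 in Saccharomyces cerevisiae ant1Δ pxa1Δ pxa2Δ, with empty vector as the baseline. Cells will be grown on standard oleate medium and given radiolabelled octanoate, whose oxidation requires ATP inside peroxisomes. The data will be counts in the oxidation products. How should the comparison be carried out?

The growth medium must suit the transporter. Human ABCD2 and ABCD3 give no significant increase in this strain after growth on oleate, and need growth on ethanol to show their effect. The protein here, however, is ABCD1, which can be expected to more than triple oxidation in oleate-grown cells. That leaves ample room to see damage from a tag, so the standard medium is the right choice.

Begin by growing several independent transformants of each construct overnight at 28°C in one batch of oleate medium. The untagged protein serves as the positive control, and the empty vector shows how much oxidation occurs without the human transporter.

Harvest and wash the cells, then resuspend them in 9 g/L NaCl at an OD600 of 1, so that every reaction receives the same amount of yeast. Dilute each suspension tenfold into saline containing 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate. Prepare a blank without cells as well. Incubate the reactions in sealed vials for one hour at 28°C.

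Stop the reactions with perchloric acid and allow the released CO₂ to collect in NaOH overnight. Count both the trapped CO₂ and the acid-soluble products, separated from unused octanoate. Add the two values, because carbon from oxidised substrate ends up in both fractions, and subtract the blank.

Next, subtract the empty-vector mean from the mean for each ABCD1 construct. Dividing the tagged protein's gain by the untagged protein's gain gives the fraction of the effect that is retained. If this fraction is clearly below one, examine the fusion's expression and peroxisomal targeting, and consider moving the tag. If it is close to one and the replicates agree, accept the tagged construct for this assay and continue growing it on oleate.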